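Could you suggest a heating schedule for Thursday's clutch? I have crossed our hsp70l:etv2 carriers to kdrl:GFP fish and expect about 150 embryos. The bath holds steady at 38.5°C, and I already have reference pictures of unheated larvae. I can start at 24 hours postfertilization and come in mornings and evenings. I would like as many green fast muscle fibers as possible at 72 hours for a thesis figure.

Most people would heat every 12 hours to keep kdrl switched on, but four such shocks leave essentially no ectopic GFP. Etv2 is normally transient, and repeating it can wipe out the strong response to one induction. Give most of your clutch a single 30-minute shock at 24 hours. The evidence is only qualitative, so give small groups two or four shocks from that same age, heat noncarriers equally, and photograph everyone at 72 hours. Should you move to human cultures, also try several uninterrupted days, with and without withdrawal, since those cells can convert while ETV2 stays on.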